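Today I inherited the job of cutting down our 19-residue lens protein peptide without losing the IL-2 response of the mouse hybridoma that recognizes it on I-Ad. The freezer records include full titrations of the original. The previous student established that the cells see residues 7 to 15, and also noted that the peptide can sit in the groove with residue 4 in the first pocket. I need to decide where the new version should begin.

Beginning at 5 would neatly remove that other anchor, but it leaves only two flanking residues. The next two can be worth severalfold in potency, possibly more than any competition costs, and glycines would only partly replace them. I'll therefore begin at 7 − 4 = 3, keeping everything native, including residue 4. This default rests mainly on one epitope, so I'll titrate starts at 3, 4 and 5 against the original, with matching C-termini and end groups. I'll go shorter only if EC50 and maximal IL-2 both hold on repetition.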